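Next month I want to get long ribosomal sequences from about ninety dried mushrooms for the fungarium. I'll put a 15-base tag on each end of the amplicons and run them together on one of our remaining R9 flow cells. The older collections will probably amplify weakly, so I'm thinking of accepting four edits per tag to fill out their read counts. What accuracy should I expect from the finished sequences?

Every read will come out of one shared pool, and its only link to a mushroom will be two short tags, read as noisily as everything else. The edit allowance decides which damaged tags count as matches. So when I raise it, I change which reads enter each consensus as well as how many.

My instinct says that more reads should mean better accuracy, with any strays outvoted. That fails for plant rDNA in broad R9 pools. Even with 15-base tags at least ten apart, four edits gives about triple the reads of two, but mixes taxa and pushes mean error from about 0.2% to 2%, probably through foreign reads corrupting the consensus. I can't assume the same numbers for fungi and my software, so I need to measure that risk.

First, I'll confirm the tag spacing, leave some tag pairs unused, and get Sanger references for a few mushrooms that amplify well.

Next, I'll sort the run at two, three and four edits, always requiring both tags. I'll keep reads above quality 13, with a length cutoff suited to my product, say 3 kb for a 4 kb amplicon. For each setting, I'll calculate the share landing in unused pairs or wrong taxa, then compare consensuses with the references using equal read numbers, so that depth can't disguise anything. I'll stay below the setting where either measure jumps. If mold or mite reads remain common at two edits, they may have been amplified from the specimen itself.

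Then I'll repeatedly subsample the reference mushrooms at several depths to see where error flattens, which could be near 50 reads or at several hundred or more. Thirty filtered reads will be my floor, and I'll plan for at least 100.

I'll budget on two edits, take three only if it passes, and reserve a second flow cell for the old collections.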